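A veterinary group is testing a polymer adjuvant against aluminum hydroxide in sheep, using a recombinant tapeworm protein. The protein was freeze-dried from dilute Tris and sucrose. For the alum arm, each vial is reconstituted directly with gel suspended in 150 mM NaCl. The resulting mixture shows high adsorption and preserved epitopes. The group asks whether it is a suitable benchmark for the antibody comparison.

Keep this benchmark and carry out the comparison as designed.

**1. When can a well-adsorbed alum preparation be an unfair control?**

It can be unfair when the injected mixture contains very little salt, as happens when protein in Tris and sucrose meets gel suspended in water. Binding may look excellent while the antibody response falls short, making the rival seem better. This effect has not been established across antigens or species, and checking it requires immunizing with and without salt.

**2. Which detail rules out that problem here?**

The liquid used for reconstitution is 150 mM NaCl, and the dry protein barely dilutes it. Ionic strength is half the sum of each ion's concentration times its squared charge, so the salt alone supplies ½(150 + 150) = 150 mM. The sheep receive near-physiological salt regardless of the buffer used before drying.

**3. How should the group read the outcome?**

They should compare titers after each injection in the ordinary way. If the polymer gives higher titers, a shortage of salt in the alum arm cannot explain its lead.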